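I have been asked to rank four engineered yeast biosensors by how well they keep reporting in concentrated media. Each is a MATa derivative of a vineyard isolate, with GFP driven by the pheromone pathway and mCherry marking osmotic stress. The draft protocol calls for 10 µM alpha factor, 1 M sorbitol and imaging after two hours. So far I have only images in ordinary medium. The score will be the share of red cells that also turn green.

A cell scores as red whenever it emits in that channel, whether from mCherry or from the spurious fluorescence that can follow death. Dead cells also stop making GFP, so they would count as sensor failures, and I could end up ranking survival.

This protocol invites that error. Sorbitol is normally well tolerated, but with this much pheromone it can kill about a third of cells in two hours, against roughly one in twenty for 0.75 M KCl. I will therefore use KCl, mixing log-phase culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor.

Those expectations rest on one laboratory background, so my vineyard strains need their own check. I will stain untreated, pheromone-only, salt-only and combined samples with 0.01% methylene blue before treatment and at two hours, dividing blue cells by the total among several hundred. If death is high, the controls will guide which dose I lower. I will score only dye-negative cells, report the excluded share, and treat the reporter-free parent identically to expose false red signal.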